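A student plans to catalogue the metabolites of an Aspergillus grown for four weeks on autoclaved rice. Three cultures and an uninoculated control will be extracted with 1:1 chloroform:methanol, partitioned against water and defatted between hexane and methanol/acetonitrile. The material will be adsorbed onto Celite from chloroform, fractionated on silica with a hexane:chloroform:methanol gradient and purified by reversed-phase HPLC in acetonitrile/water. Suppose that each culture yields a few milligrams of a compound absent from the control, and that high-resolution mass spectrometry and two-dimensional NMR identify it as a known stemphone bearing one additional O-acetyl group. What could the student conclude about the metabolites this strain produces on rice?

The notable detail is the extra O-acetyl group, because an acetate of a known natural product is sometimes made during isolation. The uninoculated control cannot settle that point, since it contains no parent stemphone to be acetylated. The useful question is whether the procedure supplies an acetyl donor and conditions that would transfer it.

It does not. The usual culprits are ethyl acetate or acetic acid, particularly with heat or a catalyst, and neither is used here. Chloroform, methanol, hexane and water cannot donate an acetyl group. Acetonitrile has the right two carbons, but converting it and an alcohol into an acetate ester requires strongly acidic conditions, far from those of a solvent partition or an acetonitrile/water HPLC run. Celite is essentially inert. Silica can encourage an existing acetyl group to migrate within a molecule, but that would not increase their number, and traces of acetate from the culture would not plausibly esterify milligrams of material during such mild handling. If anything, methanol and water would favour losing an acetyl group.

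By contrast, enzymatic acetylation using acetyl-CoA is a routine late step in fungal secondary metabolism, so there is a straightforward biological source.

The student can therefore conclude that this strain produces an O-acetylated stemphone when grown on rice for four weeks. Its absence from the control excludes the rice and solvents as the source, and its recovery from all three cultures shows that production is reproducible. High-resolution mass spectrometry establishes the additional C2H2O, while the NMR correlations and the downfield shift of any proton on the acetoxy-bearing carbon help to locate it. The few milligrams are an isolated yield, and hence a lower bound on the amount made. The compound belongs in the catalogue as a fungal metabolite, and can be described as a new congener if a database search finds no matching structure.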